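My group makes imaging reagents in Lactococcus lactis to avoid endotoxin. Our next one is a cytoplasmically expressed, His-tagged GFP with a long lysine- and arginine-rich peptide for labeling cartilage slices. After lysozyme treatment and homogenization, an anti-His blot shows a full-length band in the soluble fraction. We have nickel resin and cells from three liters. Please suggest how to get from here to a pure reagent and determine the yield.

Build the first run around a test of sarkosyl pretreatment. Your blot detects denatured protein, so it cannot show that the tag is reachable in the extract. Highly cationic fusions can bind nickel badly, possibly through tag masking, and immediate loading may waste much of the reagent even after nuclease digestion. Sarkosyl can markedly improve both capture and purity while preserving the fold. Experience comes from a few proteins made in E. coli, so you need to confirm the benefit in your host.

1. Open the cells as before, ending with a homogenate in 40 mM Tris pH 8.0, 500 mM NaCl and EDTA-free protease inhibitors. Take two equal portions, and process one directly as the control.
2. Give the other one volume of 2% sarkosyl in the same buffer per nine volumes of homogenate, for a final 0.2%. Leave it turning gently at room temperature for 15–18 hours. It matters that you do this before removing the debris and allow the full time, because shortcuts have not been validated.
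3. Clear it at 4°C for 45 minutes at 15,000 × g. Use a 0.45 µm filter followed by a 0.22 µm filter.
4. Pass it over the resin and wash with the Tris and NaCl buffer, saving everything that comes through.
5. Develop a linear gradient into the same buffer containing both 500 mM imidazole and 0.2% sarkosyl.
6. Remove the detergent by dialysis, for instance into 166 mM sodium bicarbonate pH 8.0. Sarkosyl slightly alters conformation while present, so assess function afterward.
7. Blot matched amounts of flow-through and wash from both portions. For each eluate, multiply total protein by fractional purity to obtain the yield.
8. Examine the product by gel, dynamic light scattering and fluorescence per mole. If host proteases have shortened it, explore less time or a lower temperature.

Adopt the treatment if it delivers more intact, bright fusion. If the control already purifies well, you can omit it.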